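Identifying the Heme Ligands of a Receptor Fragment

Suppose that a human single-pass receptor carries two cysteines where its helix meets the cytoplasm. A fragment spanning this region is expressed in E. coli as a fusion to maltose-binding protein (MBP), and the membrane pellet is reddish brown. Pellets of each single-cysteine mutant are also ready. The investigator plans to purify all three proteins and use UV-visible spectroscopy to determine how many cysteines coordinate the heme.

Establish how the wild type responds to detergent before examining the mutants. It is tempting to use one optically clear detergent throughout, but detergent can itself deprive bound heme of a ligand. The wild type then looks like a cysteine mutant, and the count comes out too low. Begin with Triton X-100 and run dodecyl maltoside (DDM) beside it.

First, prepare new Triton solution and protect it from warmth and light, because its peroxides change heme spectra. Resuspend wild-type membranes in 150 mM NaCl and 50 mM Tris at pH 7.4. Extract equal portions with 1% Triton or 2% DDM at 4°C for an hour, then centrifuge for 30 minutes at 40,000 × g.

Second, load each supernatant onto amylose, using 0.1% Triton or 0.2% DDM for equilibration, washing and elution. Release the fusion with 10 mM maltose. Engineered high-affinity MBP binds the resin despite DDM's maltose headgroup.

Third, record spectra with the respective elution buffers as references. Triton leaves the Soret region clear, although its 280 nm absorbance requires a separate protein assay.

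| Bands | Suggested interpretation |
|---|---|
| About 370 and 450 nm | Two thiolates |
| 370–385 nm alone | One thiolate or free hemin |
| Shoulder near 450 nm | Possibly a partly disrupted two-thiolate site |
| About 360 and 421 nm | Thiolate and a nitrogen donor |

Fourth, if the preparations disagree, select the detergent preserving the six-coordinate pattern and purify all three proteins in it simultaneously. Ligand mutants can retain heme, so compare shapes. Include both detergents in the report.

Finally, demonstrate that heme accompanies protein on gel filtration. Treat a separate sample with imidazole, looking for bands near 360 and 421 nm as support for a remaining cysteine ligand. Confirm thiolate binding by electron paramagnetic resonance.

Triton is only a starting choice. The evidence is narrow, concentration may contribute, and some fragments are unaffected, so test any detergent by this same comparison. These experiments settle neither native-membrane coordination nor whether the ligands share a subunit.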